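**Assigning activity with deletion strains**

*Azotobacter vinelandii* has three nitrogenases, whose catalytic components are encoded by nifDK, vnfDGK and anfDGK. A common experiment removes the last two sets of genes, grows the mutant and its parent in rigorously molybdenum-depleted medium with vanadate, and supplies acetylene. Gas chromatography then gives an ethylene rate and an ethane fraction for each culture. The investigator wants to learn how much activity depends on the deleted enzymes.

The deletions remove structural proteins but spare the machinery that makes the vanadium cofactor. The mutant also accumulates abundant NifDK, even though its parent contains little under the same conditions. A cofactor and a possible host protein can thus occur together, and predicting near-zero activity may be wrong by tenfold to a hundredfold.

Design the experiment for approximately equal output from both strains, a little under 2 nmol ethylene/min/mL at OD600 1, with about 0.6% ethane. Neither ethane nor the difference between strains reveals which protein is working.

Take background from cell-free vessels, and include ΔnifDK and Mo-replete cultures for comparison. Verify the genotype by PCR, then probe for NifDK, VnfK and VnfG in each strain. Finally, determine cellular Mo by ICP-MS. At roughly 0.2 nmol ethylene/min per pmol, a content below 0.7 pmol per mL at OD600 1 accounts for less than a tenth of the expected activity.

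These expectations have a small evidence base. Establishing that NifDK actually carries FeV-co requires a vanadium-free control and analysis of the purified protein.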